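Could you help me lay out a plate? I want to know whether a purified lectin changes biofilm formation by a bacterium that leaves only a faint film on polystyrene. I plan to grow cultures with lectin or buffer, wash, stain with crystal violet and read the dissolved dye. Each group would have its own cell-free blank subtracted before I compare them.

Keep the cell-free wells, but look at their raw absorbances before you subtract them. With PLL lectins and Photorhabdus laumondii TT01, another poor biofilm former, sterile medium containing lectin stains more than a culture containing it. Subtraction then gives less than zero biofilm, so that reading cannot be the culture's background. If the lectin blank also exceeds the buffer blank, the arithmetic makes the lectin look inhibitory. Your pairing may or may not do this.

Put four groups on one plate, with at least three wells each: culture with lectin, culture with an equal volume of buffer, and sterile medium with each addition. Incubate, wash and stain them alike.

If either sterile group clearly reads above its culture, drop the subtraction, and do not turn negatives into zeros. You can still test for a change in staining by comparing the two sets of cultures as read. Should they match, write "no detectable change in staining", since a faint film can conceal a small effect. For that plate, plot the raw cultures with the sterile groups beside them.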